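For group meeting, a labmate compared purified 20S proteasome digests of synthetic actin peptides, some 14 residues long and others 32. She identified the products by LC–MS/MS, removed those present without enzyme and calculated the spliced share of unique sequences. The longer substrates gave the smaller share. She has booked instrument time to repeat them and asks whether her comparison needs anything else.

Most people would rerun the long substrates, expecting more pairings to mean more splicing. Yet a falling share is normal. Products retaining an original substrate end are roughly half spliced, internal products only about 13%, and length adds interior. She should calculate the two classes' spliced fractions separately and check whether each stays steady across lengths. Beforehand, she should search undigested stocks for faulty precursors and exclude products sharing their junctions, because digested impurities mimic splicing and escape enzyme-free controls. Key products need confirmation with independently synthesized substrate.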